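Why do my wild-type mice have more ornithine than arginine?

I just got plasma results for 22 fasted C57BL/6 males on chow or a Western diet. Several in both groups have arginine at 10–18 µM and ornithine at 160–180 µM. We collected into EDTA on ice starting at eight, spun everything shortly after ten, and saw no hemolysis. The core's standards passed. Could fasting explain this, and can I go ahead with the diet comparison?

Hold off on the comparison. The leading suspect is the wait between eight and ten. Fasted chow-fed mice usually have around 100 µM arginine and less ornithine than that. A couple of hours on ice can reverse the order, with arginine under 20 µM and ornithine over 150 µM, probably because arginase remains active. Clear plasma doesn't exclude this, and the core's standards never sat in your ice bucket.

Add arginine and ornithine for each mouse. If the odd samples have about the same total as the rest, conversion is likely. Don't just drop those mice or scale their values up, since the other tubes may be affected to varying degrees.

I would collect again with the centrifuge at your elbow. Spin each tube right after drawing it, quick-freeze the plasma, keep it at −80°C, and have the core deproteinize promptly at thawing.

This artifact hasn't been well characterized, so split several draws per diet and leave one portion on ice for two hours. That will show what the wait does in your own animals.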